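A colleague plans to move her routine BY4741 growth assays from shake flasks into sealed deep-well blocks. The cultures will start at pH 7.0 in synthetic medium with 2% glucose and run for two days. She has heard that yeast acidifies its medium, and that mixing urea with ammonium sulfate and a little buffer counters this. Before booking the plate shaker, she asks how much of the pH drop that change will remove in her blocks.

Most people would first add more buffer, but at pH 7 even about 35 mM citrate-phosphate causes a long lag. Her proposal is the better starting point. Ordinary ammonium medium sinks to about pH 3.5 within two days, whereas the lightly buffered mixture loses at most about half a unit and supports normal growth. However, that pH control is established in shake flasks, and the growth in microplates. She cannot assume the same figures for sealed deep wells.

For one liter, she should combine 1.7 g yeast nitrogen base lacking amino acids and ammonium sulfate, 20 g glucose, her drop-out supplement, 2.5 g ammonium sulfate and 2.5 g urea. The buffer is 16.5 mM Na₂HPO₄ with 1.8 mM citric acid. She should adjust to pH 7.0 with either buffer stock and filter-sterilize, since heat decomposes urea.

I recommend one pilot block containing this medium beside ordinary medium, with her intended seal and fill volume. She should compare lag and growth rate, measure supernatant pH at 0, 24 and 48 hours, and take her answer from that block before moving the assays.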